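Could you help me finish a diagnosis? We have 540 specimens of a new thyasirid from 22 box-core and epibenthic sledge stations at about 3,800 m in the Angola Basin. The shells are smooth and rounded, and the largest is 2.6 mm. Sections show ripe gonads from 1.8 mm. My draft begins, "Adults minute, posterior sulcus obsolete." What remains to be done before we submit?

First, borrow material from nearby trawls that dug in and came up full of mud. Your stations could all have missed deeper, rare or patchy large individuals, and ripe thyasirids can keep growing and develop a stronger sulcus. Compare any bigger shells with yours by prodissoconch or DNA, whatever their labels say.

Such misses are only sparsely documented, and the same ceiling in those trawls would support "minute". If none are available, write: "Examined shells reach 2.6 mm and are ripe from 1.8 mm. Larger animals may have been missed, leaving final size and form unconfirmed."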